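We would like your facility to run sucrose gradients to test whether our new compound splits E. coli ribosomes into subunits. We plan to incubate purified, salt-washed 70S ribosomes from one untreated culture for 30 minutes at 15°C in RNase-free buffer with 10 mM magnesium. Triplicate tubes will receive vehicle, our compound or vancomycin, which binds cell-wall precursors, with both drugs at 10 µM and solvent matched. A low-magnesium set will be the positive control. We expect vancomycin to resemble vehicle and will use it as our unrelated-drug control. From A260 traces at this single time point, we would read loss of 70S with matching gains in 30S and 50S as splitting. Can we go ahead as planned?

What I will write down is the share of A260 under the 70S, 50S and 30S peaks. For that to report splitting, particles must separate in the tube, remain separate during the spin and absorb where subunits normally sediment. Could the shares move for another reason?

Aggregation or degradation could remove 70S, but neither would readily give matching gains in two clean subunit peaks, which they already require. The compound might absorb at 260 nm, but at 10 µM it should contribute little, and free drug stays near the top. Centrifugal pressure and dilution can pull loose couples apart, yet the vehicle tubes experience both, so any excess would still reflect destabilization by the compound.

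Could real splitting disappear? Subunits might rejoin once they leave the drug behind, but they are also being diluted and separated from each other. The low-magnesium set will show that we can resolve them. I know that 10 mM magnesium favours association, and a compound that only traps spontaneously released subunits might act slowly at 15°C. That limits a negative result to these conditions, without undermining a positive one or making this an unreasonable first test.

Then there is vancomycin. Its known target is the terminal D-alanine pair of cell-wall precursors, which purified, salt-washed ribosomes should lack. It carries a little positive charge, so I can imagine weak binding to RNA, but magnesium outnumbers it a thousandfold. I expect it to resemble vehicle. Solvent is matched, and salt washing should have removed most of the factors that could split ribosomes or hold subunits apart on their own.

One culture means the triplicates measure technical variation, which is adequate for asking whether a compound acts on this purified material. A single time point gives no rate, but they are not claiming one.

I am fairly confident that none of these possibilities defeats the comparison. I will tell them to go ahead as planned, reading loss of 70S with matching subunit gains, relative to vehicle, as splitting.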